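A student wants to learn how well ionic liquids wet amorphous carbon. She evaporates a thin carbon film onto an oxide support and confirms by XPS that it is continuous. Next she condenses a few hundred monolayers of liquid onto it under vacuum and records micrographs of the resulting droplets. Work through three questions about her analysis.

1. The usual analysis assigns every droplet to carbon. Why is that unsafe?

The liquid can peel back or displace the film after XPS has verified it, leaving droplets on oxide.

2. What should she check?

She should examine the dosed surface between droplets by high-magnification SEM for support grains, then seek film-thickness steps by AFM.

3. Which doses can she interpret?

She can use only those the film survives, found by inspecting a dose series for each liquid. On indium tin oxide, 20 nm of carbon may open by roughly 100–200 monolayers.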